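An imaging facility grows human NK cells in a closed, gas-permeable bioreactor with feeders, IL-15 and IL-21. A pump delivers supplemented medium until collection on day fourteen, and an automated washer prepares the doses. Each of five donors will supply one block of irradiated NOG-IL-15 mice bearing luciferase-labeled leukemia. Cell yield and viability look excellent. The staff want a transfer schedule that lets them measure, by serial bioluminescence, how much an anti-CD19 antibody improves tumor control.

Wash the cells and switch the reactor to cytokine-free medium for the final two to four days before injection.

The need follows from how the images are obtained. Every curve requires a mouse that stays on study. Continuous stimulation yields highly activated cells, and the washer cannot reverse their activation. In irradiated hosts they can release IFN-γ and cause weight loss within a day or two. Since severity depends on the donor, an entire block could be lost. Time without stimulation lets the cells settle, and the mouse's own human IL-15 supports them afterward. That last link fails in hosts without human cytokine support.

These considerations give the following schedule.

1. Expand for about fourteen days, growing a surplus to cover losses. Use a first expansion, as thawed, re-expanded cells engraft less well.
2. Take a flow cytometry sample, wash, and reload at about one million cells per mL in RPMI with 10% serum. Change the pump's reservoir so that no feed contains cytokines. Begin with 48 hours.
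3. Give the mice 0.9 Gy four days ahead of transfer. This strain tolerates 1.5 Gy poorly.
4. Stain again at collection. Look for lower CD69 with maintained viability, CD16, NKp46 and NKG2D.
5. Wash and deliver ten million cells in one intravenous dose. Record weight beforehand and daily, following approved humane endpoints.
6. Give each block untreated, NK-only, antibody-only and combination arms. Mouse myeloid cells also respond to antibody, so use Fcγ receptor knockout IL-15 hosts if the effect must be assigned to NK cells.

Neither the ideal duration nor consistency among donors is settled. Before imaging, run each donor through a small irradiated pilot, looking for level weights, minimal plasma human IFN-γ, and human CD45⁺CD56⁺ cells at three weeks. Lingering activation or weight loss calls for four days without cytokines or a different donor.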